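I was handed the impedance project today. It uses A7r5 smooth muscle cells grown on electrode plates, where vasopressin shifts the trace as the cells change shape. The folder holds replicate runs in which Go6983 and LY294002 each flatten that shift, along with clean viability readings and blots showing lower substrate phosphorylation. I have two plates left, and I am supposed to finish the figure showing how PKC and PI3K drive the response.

My difficulty is that each kinase rests on one compound. The electrodes report that the cells stopped changing shape, whichever protein the drug hit. Both compounds reportedly affect L-type calcium channels, which these cells have. A shared channel effect could repeat perfectly, leave the cells alive and coexist with those blots, so more of the same runs would settle nothing.

I will first list each compound's off-targets at our concentrations, in case there are other overlaps.

Chemically unrelated inhibitors get first claim on the wells. I need wortmannin at up to 1 µM and a pseudosubstrate suited to our PKC isoforms. If space runs out, I will drop a pathway. A negative result only counts if the drug kept working, so I will verify kinase suppression through the final time point, replenishing wortmannin and following phospho-Akt.

Nifedipine and diltiazem go into separate wells, giving me two classes of channel blocker. I will titrate everything with and without vasopressin, since a drug might move the baseline. If flattening the trace takes much more drug than inhibiting the kinase, I should suspect another target.

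I also want activators alone, including PMA and a stimulus for the receptor's canonical calcium pathway. These only tell me about sufficiency, and PMA misses atypical PKCs. Separately, I will score a vasopressin-responsive transcript. If it survives a treatment that blocks the shape change, the receptor is probably still signalling through another branch.

A kinase gets an arrow only if independent perturbations agree. If its second inhibitor works biochemically but leaves the trace intact, I will call the first hit probably off-target. For now, the legend can only say that the response is sensitive to these drugs.

My channel idea is unproven too, especially if the blockers need high doses. Before drawing it, I need channel knockdown and a measurement of calcium entry with each kinase inhibitor.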